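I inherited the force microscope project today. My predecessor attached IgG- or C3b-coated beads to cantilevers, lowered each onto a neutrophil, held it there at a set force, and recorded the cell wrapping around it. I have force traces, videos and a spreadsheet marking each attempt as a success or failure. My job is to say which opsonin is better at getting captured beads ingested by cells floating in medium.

What bothers me is that the instrument imposed every contact. With micropipette delivery, C3b and IgG can look alike although suspended cells leave far more of their bound C3b beads outside. A cantilever could hide the same gap. Forced contact isn't a proven cause, and I have no correction factor, so I'll keep the traces for mechanics and get the ranking from free mixing.

I need beads with a covalently bound Atto647 oligonucleotide, coated to equal opsonin densities, plus an unopsonized set. Adding FITC would let me follow total association despite quenching. I'll shake about ten beads per cell at 37°C without serum, trying 10–25 minutes first and titrating the coating down from the plateau so that saturation can't produce a tie.

Then I have to separate inside from outside. I'll stop each tube on ice and divide it between buffer and the complementary BlackBerry Quencher oligonucleotide at 1 µM final. Both halves get ten minutes on ice before fixation.

On the cytometer I'll collect free beads alongside cells and gate them apart. Dividing quenched by unquenched free-bead signal gives me r, which ought to be close to zero. The background-subtracted Atto647 means over all neutrophils give me Q with quencher and U without. My internalized fraction is (Q/U − r)/(1 − r), provided the dye is just as bright after uptake. I'll pair the coatings by donor. Percent positive won't do, since a cell with one bead inside and five outside still counts.

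I'll check location with confocal stacks. I'll also give cells 30 minutes on coverslips of matched opsonin density and score sticking and spreading separately, by reflection interference contrast if possible, so that cells which never start are counted.

If I compare this with the cantilever work, I must match bead size, temperature, antibody source and cell isolation. My conclusion will cover beads only, because microbes may supply other signals.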